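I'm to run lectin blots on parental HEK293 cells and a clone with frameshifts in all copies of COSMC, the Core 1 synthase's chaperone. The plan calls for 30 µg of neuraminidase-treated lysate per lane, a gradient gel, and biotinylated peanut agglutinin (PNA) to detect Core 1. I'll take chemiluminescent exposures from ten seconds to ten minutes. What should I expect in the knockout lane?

Predicting an empty lane would assume that the product can arise in only one way. A detector of finished material responds equally to whatever comes by a side route. I remember this from bacteria engineered to put phosphoserine at a stop codon: without the termination factor, they can finish the chain with an ordinary amino acid, so full-length protein appears even when the intended insertion fails.

My bands would be just as silent about their history. If something else folds a little synthase, a short exposure will exaggerate the loss, and I'll be tempted to blame anything on the long one on sticky lectin.

There is a candidate. COSMC2, long taken for a pseudogene, seems to assist C1GALT1 inefficiently, and fully edited HEK293 cells can retain weak staining that is probably Core 1. So I expect a much fainter lane, possibly with real bands, though I can't predict which proteins or whether this blot will detect them. I'll load an equally treated C1GALT1 knockout alongside, probe a duplicate with competing galactose, and compare long exposures. Bands that compete away and are missing from the synthase knockout will go down as probable residual Core 1.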